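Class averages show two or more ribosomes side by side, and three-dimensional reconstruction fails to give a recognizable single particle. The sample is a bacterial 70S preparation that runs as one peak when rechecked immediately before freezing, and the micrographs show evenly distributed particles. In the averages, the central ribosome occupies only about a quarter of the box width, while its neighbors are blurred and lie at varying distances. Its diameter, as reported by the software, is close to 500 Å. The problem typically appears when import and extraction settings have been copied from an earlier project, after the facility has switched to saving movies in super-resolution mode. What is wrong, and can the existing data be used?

The pixel size is almost certainly twice what it should be. A 70S ribosome is about 250 Å across, and super-resolution pixels are half the physical size. The box is also too large, at roughly 1,000 Å in real terms, so it includes unrelated neighbors that confuse alignment. Your sample is fine and the movies are usable.

Confirm the pixel size and any binning with the facility, reimport, and check the dose per frame. Redo motion correction with twofold binning, then CTF estimation, since the old fits are invalid. Repick and extract in a box of about 400 to 450 Å, with a mask near 300 Å, and generate a fresh initial model.

Test a few hundred movies first. The averages should show single, centered ribosomes about 250 Å wide.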